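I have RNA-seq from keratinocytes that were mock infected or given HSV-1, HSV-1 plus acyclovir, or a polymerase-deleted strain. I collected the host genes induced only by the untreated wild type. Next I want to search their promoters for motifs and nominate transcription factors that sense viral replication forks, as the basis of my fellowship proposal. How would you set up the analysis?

A quick motif search could credit fork sensing to factors that merely respond to heavy viral expression. Your two blocked infections have few templates and far less viral RNA, so both kinds of gene would land on your list.

Sort the list first. Repeat the experiment with an established ICP4 mutant added, since it stays unreplicated while making abundant immediate-early transcripts. Confirm that by genome qPCR. Put spike-ins into equal quantities of total RNA before ribodepletion, check rRNA stability, and express viral abundance as (viral reads ÷ spike-in reads) × 10^6 in every arm. Avoid scaling by library size, because these infections shut off the host unequally.

Remove genes that the mutant induces from the replication-requiring set, validating key ones by RT-qPCR. They need no viral forks, although RNA amount is only one possible trigger. Label the remainder unresolved unless a nonreplicating condition reaches the viral RNA level of an inducing infection. Then search each group separately against expression-matched background genes. Even true replication dependence could reflect late viral products, so present fork sensing as a hypothesis.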